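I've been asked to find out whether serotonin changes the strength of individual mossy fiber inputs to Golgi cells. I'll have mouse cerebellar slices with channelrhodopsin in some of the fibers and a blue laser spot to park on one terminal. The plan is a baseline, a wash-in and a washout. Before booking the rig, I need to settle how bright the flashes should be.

I should run a recruitment curve at every terminal and work where amplitude stops growing. Dimming until failures are common is tempting, but at this synapse the remaining currents are late and under half size, so my baseline would understate the input before serotonin ever arrived.

Not every lab sees this. I'll therefore shuffle 80–100 trials each of darkness, threshold light and plateau light at a few terminals, and compare event rates and sizes in one window. Unless successes match at both energies, I'll hold each terminal at its plateau setting through washout.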